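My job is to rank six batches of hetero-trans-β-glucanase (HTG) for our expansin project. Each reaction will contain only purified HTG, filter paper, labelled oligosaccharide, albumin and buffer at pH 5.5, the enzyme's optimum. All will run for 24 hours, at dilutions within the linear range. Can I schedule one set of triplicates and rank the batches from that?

Substrate exhaustion could flatten the ranking, but staying within the linear range rules that out. I pause at the borrowed optimum, because the best conditions for an enzyme can be poor ones for revealing a second protein's help. Bacterial expansin's stimulation of HTG is insignificant at pH 5.5 and strongest at 4.5, for no known reason, so an expansin assay needs its pH chosen by that contrast.

For this to mislead me, though, there must be a helper whose effect could be missed. These tubes contain no expansin, and HTG's own activity is what I want.

One run at pH 5.5 will do. I'll set up eighteen reactions with the routine 0.33 mg/ml albumin, subtract inactive-HTG blanks, correct for dilution and rank the means.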